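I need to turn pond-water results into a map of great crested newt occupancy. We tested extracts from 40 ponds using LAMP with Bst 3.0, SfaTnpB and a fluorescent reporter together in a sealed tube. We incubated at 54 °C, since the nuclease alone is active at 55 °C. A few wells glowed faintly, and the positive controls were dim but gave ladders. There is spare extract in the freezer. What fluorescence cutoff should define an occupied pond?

Readings like these arise when LAMP makes amplicon and the amplicon activates a nuclease, which then cuts reporter after reporter. Very little product is needed, provided the nuclease keeps working. Dim controls with ladders suggest that cleavage is failing, and no cutoff will recover the ponds you missed. The enzyme's tolerance on its own is only an upper bound for the mixture.

Before mapping, test the whole reaction at 42, 44, 46, 48, 50, 52 and 54 °C, pairing about 1,000 target copies with a blank at each. Rank by fluorescence above the blank, even where ladders vanish. Also add primers and polymerase to nuclease supplied with a fixed dose of heat-inactivated amplicon, and lower whichever weakens the signal.

Repeat the cooler settings on serial dilutions and keep the one that reliably finds the fewest copies with clean blanks. About 48 °C for 40 minutes is a reasonable expectation, though your primers may differ. Check against qPCR and other newt species, since cooling can encourage mispriming. Then rerun the frozen extracts and derive your cutoff from the new controls.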